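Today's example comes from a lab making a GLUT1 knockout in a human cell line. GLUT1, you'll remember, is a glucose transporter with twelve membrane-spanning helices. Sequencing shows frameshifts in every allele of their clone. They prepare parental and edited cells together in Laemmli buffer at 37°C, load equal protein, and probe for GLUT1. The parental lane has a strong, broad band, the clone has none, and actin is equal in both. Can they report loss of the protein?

Ask yourselves when an empty lane misleads us with this class of protein. A very hydrophobic transporter can vanish after warming in sample buffer, even at 37°C, probably because it aggregates. Actin won't warn you, and neither will a different transporter. If you had never seen your target under those conditions, you would prepare a fresh sample at room temperature before concluding anything.

Now look at the parental lane. That is GLUT1 itself, from the same cell background, in the same buffer, at the same temperature, and it gives a strong band. This protein plainly tolerates the preparation. So we read the blot in the ordinary way, and there is no reason to repeat it at another temperature.

Let's go through that reading. First, confirm that loading and transfer were comparable. The actin agrees, and a total protein stain will show whether a bubble spoiled the relevant patch of membrane.

Second, take a long exposure and inspect the whole lane. You are looking for residual protein, or for a shorter product of the edited gene. Use the parental band as your guide to position, because membrane proteins often migrate away from their calculated mass, and this one is glycosylated too.

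Third, check where the antibody binds. If it recognises the C terminus, it cannot show you a fragment that ends earlier, and your wording should allow for that.

Fourth, if you want a detection limit, run a dilution series of parental lysate. If a tenth of the normal load is still visible while the clone is blank, the clone has less than about a tenth of the normal amount.

Finally, confirm the result with an independent harvest, as you would for any blot, and present it alongside the sequencing. So yes, they can report that GLUT1 is undetectable in the clone and get on with their experiments.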